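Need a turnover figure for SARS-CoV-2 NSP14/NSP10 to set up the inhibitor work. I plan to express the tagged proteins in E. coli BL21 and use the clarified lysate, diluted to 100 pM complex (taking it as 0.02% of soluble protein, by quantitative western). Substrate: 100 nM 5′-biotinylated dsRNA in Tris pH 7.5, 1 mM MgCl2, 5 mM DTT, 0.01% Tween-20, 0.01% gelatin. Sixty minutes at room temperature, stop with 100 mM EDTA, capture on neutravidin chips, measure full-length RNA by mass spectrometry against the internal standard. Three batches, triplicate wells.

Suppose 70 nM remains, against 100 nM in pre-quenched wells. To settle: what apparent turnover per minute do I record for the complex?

The arithmetic is 30 nM lost, divided by 0.1 nM complex and 60 minutes, or 5 per minute. If that figure later proved wrong despite three agreeing batches, I would look at the step that credits all the loss to NSP14/NSP10. The western counts your protein, the internal standard corrects the measurement, and the pre-quenched wells give the starting amount. None identifies the enzyme, since EDTA also stops magnesium-dependent host nucleases.

How much host enzyme is present? Taking the complex as roughly 75 kDa, 100 pM is 7.5 ng/mL. At 0.02% of soluble protein, it comes with about 40 µg/mL of unpurified E. coli protein. That includes RNase III, which cleaves sufficiently long duplexes, and exonucleases such as RNase R and RNase II, which attack accessible 3′ ends. A 50 kDa nuclease making up just 0.01% of the lysate would be at roughly 80 pM, about level with your complex. It would need only about six cuts per minute to explain the entire loss, and a single cut removes a molecule from the full-length peak. A short, blunt duplex would offer some protection, but your buffer suits several of these enzymes, and host activity is likely to rival or exceed the viral activity.

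NSP14 also needs bound NSP10 for efficient exonuclease activity. The pair may dissociate at 100 pM, which would shrink the viral share further.

I would therefore record no turnover for the complex, only a lysate activity of 0.5 nM RNA per minute. Inhibitors tested this way could look inactive or be hits against bacterial enzymes. Purify the complex by affinity and size-exclusion chromatography, alongside an exonuclease-dead version such as D90A/E92A, and measure initial rates with saturating NSP10. Calculate turnover once the mutant preparation shows negligible loss. Meanwhile, empty-vector lysate at matched total protein will quickly show how large the background is.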